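A microscopist would naturally suppose that dyes are interchangeable when hung from an inhibitor on an exposed linker. According to today's reading, they aren't. Alexa488 makes one inhibitor of the enzyme BACE1 more potent, while Alexa647 makes it much less so, possibly through shape and charge. My note is that a dose response belongs to the whole conjugate.

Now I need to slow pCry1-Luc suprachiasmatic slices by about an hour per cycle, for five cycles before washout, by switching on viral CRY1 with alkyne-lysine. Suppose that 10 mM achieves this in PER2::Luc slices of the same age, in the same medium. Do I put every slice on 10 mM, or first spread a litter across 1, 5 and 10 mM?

I'd be carrying a dose from a conjugate to an unmodified molecule, and losing an appendage can change binding as surely as gaining one. For inhibitor, dye and enzyme, I can read PER2, luciferase and CRY1. That mechanism is only a possibility, and doesn't tell me the sign. As it happens, the fusion line is the less responsive, so its dose would slow my slices too much.

I'll take the second route. With PER2 native, 10 mM may give around two hours, double what I want, whereas 1 mM, which looks useless in PER2::Luc, should come close to my target. These are thinly supported estimates, so I'll run all three doses beside vehicle, using the virus batch intended for the main experiment, and pick whichever holds nearest an hour over several cycles.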